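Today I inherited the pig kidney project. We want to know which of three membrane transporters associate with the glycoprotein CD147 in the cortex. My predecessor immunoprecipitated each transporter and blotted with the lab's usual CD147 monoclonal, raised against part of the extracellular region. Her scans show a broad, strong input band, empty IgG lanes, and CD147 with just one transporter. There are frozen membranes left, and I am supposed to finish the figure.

That broad band suggests a mixture of glycoforms, and every lane was judged through one extracellular epitope. If the transporters hold different forms, our monoclonal could see one and overlook another. The input cannot reassure me, since it shows only that some CD147 is visible.

What I need most is an independent view of each precipitate. I will choose two antibodies with well-separated epitopes away from likely glycosylation sites, perhaps including the cytoplasmic tail, and confirm that they recognize pig protein. I will split each reduced eluate among replicate blots for these two and the old monoclonal, each with input and IgG lanes.

A transporter counts as associated if both new probes repeatedly exceed IgG, whatever the monoclonal shows. I will write "no detectable association" only if all three are negative and the transporter was captured well.

The evidence for this problem is slim and comes from another glycoprotein, α2δ1, so I should check whether it applies. I will reload for equal signal with one new probe and see whether the monoclonal still favors one lane.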